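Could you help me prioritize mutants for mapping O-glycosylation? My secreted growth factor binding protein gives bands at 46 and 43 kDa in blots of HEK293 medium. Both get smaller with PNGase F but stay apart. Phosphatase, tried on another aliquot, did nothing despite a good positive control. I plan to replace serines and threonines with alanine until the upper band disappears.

Hold the mutant order, because those substitutions also remove phosphorylation sites, which you could misassign as O-glycosylated. Active phosphatase can leave a doublet untouched until the N-glycans come off.

Denature your sample, quench the SDS with nonionic detergent, and apply PNGase F. Then incubate matched portions with and without phosphatase, supplying cofactors and omitting phosphatase inhibitors. If the bands unite without losing signal, map phosphosites first. If they persist after complete digestion, O-glycans become more plausible. Nobody knows how common this masking is, so test your sample directly.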